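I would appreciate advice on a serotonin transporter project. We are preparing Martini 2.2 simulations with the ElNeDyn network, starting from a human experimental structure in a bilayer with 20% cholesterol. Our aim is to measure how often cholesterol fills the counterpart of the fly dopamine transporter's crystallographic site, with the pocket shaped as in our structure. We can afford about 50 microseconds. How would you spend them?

Most people would spend everything on the network alone and count contacts. However, monoamine transporters in that setup swing a core-facing tyrosine into the membrane, considerably changing cholesterol binding at this site.

Split your budget. Find the equivalent of human dopamine transporter Y274 by alignment, and in one set of runs hold it inward from the start of equilibration through production. Begin by trying a spring between its outermost bead and a core backbone bead, at their starting separation. Confirm that it stays inward. Leave it free in the other set, and report both occupancies.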